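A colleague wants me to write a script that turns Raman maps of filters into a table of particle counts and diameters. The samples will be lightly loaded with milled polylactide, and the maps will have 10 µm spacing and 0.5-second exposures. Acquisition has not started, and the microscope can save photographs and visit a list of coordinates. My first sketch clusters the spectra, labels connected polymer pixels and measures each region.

That sketch would inherit the map's omissions. Such maps can find only about half the polylactide particles and give much less area than optical targeting, so I will ask for darkfield photographs of flat, uncrowded filters, with more than 50 pixels on the smallest target.

The script will run an adaptive Gaussian threshold in two passes, with windows above 49 and above 9 pixels, scaled to our resolution. I will tune it against hand-marked images for count, area and Feret diameters. It will estimate each equivalent diameter as 2√(area/π) and export the particle centres. The microscope will collect about 20 seconds of signal at each centre, and the script will attach a library match or the label "unidentified".

What one lab sees here is not always what another sees, so I will add an overlay comparing mapped and confirmed counts and outlines on a few of our fields. Optical measurements will be the default, and I will enable map-only input only if that overlay agrees well enough for my colleague's purpose.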